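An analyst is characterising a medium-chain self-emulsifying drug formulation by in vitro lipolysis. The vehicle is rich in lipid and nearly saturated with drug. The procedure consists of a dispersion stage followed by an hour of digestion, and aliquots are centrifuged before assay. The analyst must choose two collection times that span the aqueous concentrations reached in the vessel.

**Which two times are the best starting choice, and why?**
Choose the last moment before enzyme addition and roughly 5 minutes afterwards. At the first, drug-bearing droplets are too fine to spin down, giving a high reading. At the second, drug may have shifted into dense oil and precipitate. That shift partly reverses, so an end-of-run aliquot can conceal most of the fall.

**How should the aliquots be handled and checked?**
Inhibit lipase immediately, centrifuge under matching conditions and leave the oil above the pellet undisturbed. Calculate 100 × aqueous concentration / total concentration, using unspun material for the total and correcting for enzyme and titrant volumes. The earlier value should approach 100%, and the later should be much smaller.

**When might those times be wrong?**
Lipophilic salts loaded at roughly 10% by weight or more can separate as oil before digestion, and surfactant-rich vehicles may barely dip. The supporting evidence covers only one acid and its salts. A pilot covering dispersion and 5, 10, 15, 30 and 60 minutes of digestion will show whether to move either time.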